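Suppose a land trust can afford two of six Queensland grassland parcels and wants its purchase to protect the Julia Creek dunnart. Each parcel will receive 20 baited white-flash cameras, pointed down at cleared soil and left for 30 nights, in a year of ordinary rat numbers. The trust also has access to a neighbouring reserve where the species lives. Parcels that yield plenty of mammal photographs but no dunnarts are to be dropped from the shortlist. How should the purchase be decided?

The ranking depends on how easily an occupied parcel could come up blank. In this grassland, such cameras readily photograph planigales and long-haired rats, yet when rebaited only every month or two they confirm Julia Creek dunnarts very roughly a tenth as often per night as freshly baited box traps. That figure comes from one park, and research groups differ in their results, so begin by measuring the rates locally.

1. On the occupied reserve, alternate box traps and cameras in short blocks, with bait of the same age.
2. Count independent dunnart detections for each device, requiring, for example, ten minutes between camera events. Count once without ambiguous images and once with them, since accepting them all can shrink the gap to about twofold.
3. Divide each count by the number of working device-nights to obtain p.
4. Calculate the chance of at least one detection in n device-nights as P = 1 − (1 − p)^n. The effort needed to reach probability C is ln(1 − C)/ln(1 − p).
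5. Repeat the calculation with the Poisson confidence limits of each count.

For illustration, suppose p were 0.005 for traps and 0.0005 for cameras. The planned 600 nights per parcel would give P of about 95% with traps and 26% with cameras. The trust would then discard about three occupied parcels in four. Even these values can be optimistic, because the formula assumes constant, independent detection, whereas animals may be recaptured and a parcel may be more thinly populated than the reserve.

Write P beside every blank, and keep any parcel with a low value on the shortlist as unresolved. Unless the reserve comparison shows cameras keeping pace, the trust should rank its parcels from repeated box-trapping sessions.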